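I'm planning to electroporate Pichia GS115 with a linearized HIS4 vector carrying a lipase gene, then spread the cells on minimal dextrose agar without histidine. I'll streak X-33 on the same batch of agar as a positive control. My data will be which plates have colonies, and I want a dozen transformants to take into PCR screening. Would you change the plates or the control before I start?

A hasty count of every colony as a lipase clone would overstate what you have, because a cell can become His+ without acquiring the expression cassette. Your PCR screen deals with that, and your plates and control are right as they are.

X-33 does need care when someone wants its growth rate. It grows more slowly when histidine is left out of synthetic complete medium, and its inherited mutations make it a poor stand-in for its wild-type ancestor. You are only asking whether colonies appear, however. X-33 grows without histidine, so it can show that the agar supports a His+ strain. Adding histidine would let untransformed GS115 grow and destroy the selection.

1. Pour the minimal dextrose plates without histidine, using one batch for samples and controls.

2. Electroporate GS115 with the linearized vector by your usual protocol. Treat a second aliquot identically but leave out the DNA, to reveal background from reversion or contamination.

3. Spread the two aliquots on separate plates, and streak X-33 on another. Keep that plate apart so that X-33 cannot be picked as a transformant.

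4. Incubate at your normal temperature until colonies are large enough to pick.

5. Read the controls first. X-33 should grow, and the no-DNA plate should have few colonies or none. If X-33 fails, check the agar and the stock. If the no-DNA plate is crowded, check the host's identity and whether histidine got into the medium.

6. Pick a dozen well-separated colonies from the transformation plates, and restreak them on the same selective agar to obtain pure clones. There is no need to compare their size with that of the X-33 colonies.

7. Screen for the lipase cassette by PCR, with the vector as the positive control and untransformed GS115 as the negative.

Go ahead with histidine-free plates, and keep X-33 as your control.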